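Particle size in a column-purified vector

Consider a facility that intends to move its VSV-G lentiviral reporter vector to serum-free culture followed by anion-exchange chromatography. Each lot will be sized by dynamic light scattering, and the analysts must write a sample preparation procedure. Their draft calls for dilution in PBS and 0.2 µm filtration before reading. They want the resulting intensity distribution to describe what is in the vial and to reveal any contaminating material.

A filtered sample cannot describe material that the filter has removed. VSV-G lentiviral vector grown in HEK293T cells with serum forms clusters when serum protein is scarce relative to virus. These appear near 400-500 nm, although single virions measure roughly 100 nm or less. Filtering PBS-diluted harvest at 0.2 µm removes the peak and about half the p24 capsid protein. Clustering is not established for serum-free, column-purified vector, so the following comparison should set the procedure.

1. Prefilter calcium-free PBS, and keep all dilutions below pH 7.4.

2. Dilute one unfiltered aliquot tenfold in PBS alone. Dilute another tenfold in PBS with fetal bovine serum at a final 10% v/v. A twofold dilution is insufficient to clear the peak from serum-grown harvest.

3. Prepare a matching vector-free blank for each.

4. Measure all four promptly, holding attenuation and measurement position fixed. The unfiltered dilution without serum shows whether large particles are present.

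5. Pass each through a 0.2 µm filter and measure again at the same settings.

6. Subtract each blank's scattering intensity from that of its sample, both before and after filtration. Serum scatters light too, so a shift toward small sizes is not enough. Dispersal is confirmed when the signal above the blank survives the filter.

Use the same serum, pH, calcium and standing time for every lot.

If there is no large peak without serum, proceed as usual. If a peak persists despite serum, dilute further while keeping serum at 10%, then try pull-down with anti-VSV-G antibody and protein A/G beads, alongside a beads-only control, before calling it virus or debris. If serum removes the peak and the excess signal survives filtration, treat it as clustered vector and strike the filtration step from the sizing procedure.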